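Cell-damage assays are supposed to reveal which isolates of the yeast Candida albicans harm human tissue. Run them in serum-free DMEM, a medium picked for the human cells, and most vaginal isolates seem innocent. They simply fail to grow the invasive filaments they would make in a more suitable medium.

Respiration assays can be similarly partial. Fat cells accustomed to 31°C have extra capacity at that temperature, but testing at the conventional 37°C can hide it, and no one knows why. In each case, laboratory habit conceals what some competitors can do.

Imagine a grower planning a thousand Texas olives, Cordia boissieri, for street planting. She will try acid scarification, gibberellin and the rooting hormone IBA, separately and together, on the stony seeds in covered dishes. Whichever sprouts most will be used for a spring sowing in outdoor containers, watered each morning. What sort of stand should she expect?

Her audition also takes place on a single stage, which will flatter some performers. The dish is her DMEM or 37°C, and the combined treatment her hidden talent. Gibberellin alone tends to shine there, probably because nothing rinses it away. Outdoors, on evidence from just one site, she might get one seedling from ten seeds, when the combination could give about five.

She should therefore keep even the steps that look useless or harmful until they have been tried together in watered soil. That means two hours in 95% sulfuric acid, neutralizing and washing, a day in 100 mg/L gibberellin, and lastly 3% IBA powder, with drying between. She should sow about 70 seeds this way, alongside equal untreated and simpler-treatment groups, and wait at least two months to choose.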